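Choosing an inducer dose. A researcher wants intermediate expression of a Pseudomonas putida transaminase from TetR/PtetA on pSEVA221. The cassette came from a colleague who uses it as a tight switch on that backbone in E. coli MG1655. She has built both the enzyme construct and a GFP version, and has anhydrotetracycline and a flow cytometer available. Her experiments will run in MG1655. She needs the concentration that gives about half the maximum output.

Most people would begin with a dose series, and here that is the right choice. Trouble can arise when a cassette tuned in E. coli is moved into P. putida cells, where it may be almost fully on without inducer, even at low copy. Evidence for that is limited and laboratories differ, so anyone making that move should test their exact construct. In this case, only the enzyme's coding region comes from P. putida. The cassette and backbone remain in the strain where they are known to work, and ordinary titration applies.

1. Grow three independent cultures of the GFP strain and an empty-vector control in the medium intended for the enzyme work, with antibiotic selection.
2. Dilute into fresh medium and grow to early exponential phase, so that all samples start in a similar state.
3. Split each GFP culture among tubes containing no inducer and a twofold dilution series running down from 200 ng/ml anhydrotetracycline to below 1 ng/ml. Keep the solvent concentration equal, and shield the tubes from light, which degrades the inducer.
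4. Incubate for the period planned for enzyme expression, such as two hours.
5. Run every sample with the same cytometer settings and gates. Record the median fluorescence and subtract the empty-vector median to obtain F.
6. Calculate the fractional response as (F at that dose − F without inducer)/(F at the plateau − F without inducer). Plot it against the logarithm of dose and interpolate to 0.5.
7. Inspect the histograms near that dose. A single intermediate peak shows that individual cells express at an intermediate level.
8. Apply the chosen dose and its two neighbors to the transaminase strain, alongside a fully induced culture. Measure activity and growth, since enzyme yield need not track GFP exactly.

She can then adopt the dose that gives closest to half the maximum activity.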